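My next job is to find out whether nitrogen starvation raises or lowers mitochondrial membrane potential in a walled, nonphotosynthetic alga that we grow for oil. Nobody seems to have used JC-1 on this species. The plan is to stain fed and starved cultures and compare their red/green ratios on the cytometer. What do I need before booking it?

Most people would just read a higher ratio as higher potential. But in another walled alga, Prototheca wickerhamii, the depolarizer CCCP can raise that ratio. Mine may or may not do this, so every run gets vehicle and CCCP tubes from both cultures. If CCCP clearly lowers the ratio, and the cells are intact with no interfering fluorescence, I will read JC-1 normally. Otherwise I won't flip the scale, since the dye may not be reporting potential. I will report any starvation shift, beside the controls, as at most a possible mitochondrial perturbation of unknown direction.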